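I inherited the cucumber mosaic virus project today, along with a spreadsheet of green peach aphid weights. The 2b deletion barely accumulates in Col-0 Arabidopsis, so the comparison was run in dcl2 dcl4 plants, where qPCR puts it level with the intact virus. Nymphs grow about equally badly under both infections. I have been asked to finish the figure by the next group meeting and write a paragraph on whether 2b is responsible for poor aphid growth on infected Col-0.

I am tempted to write that 2b does nothing, but these weights cannot support that. Disabling silencing might turn an infection that discourages feeding into one that harms aphids as they feed, with no difference on the balance. What I need is the mechanism on Col-0 carrying intact virus, and then the treatment that matches it.

I will sow both genotypes for mock, intact and deletion treatments and recheck titers. For each, I need at least 24 day-old nymphs, weighed before and after five days, then again after a spell on healthy Col-0. Mock aphids move too, so that each genotype has its own baseline growth rate. About 15 separate adults per treatment will give me 12-hour electrical penetration graphs, scored whole and by halves.

Reduced phloem ingestion plus recovery will count as deterrence, and sustained ingestion without recovery as probable toxicity. I will leave anything else unclassified.

If the deletion in dcl2 dcl4 matches my reference, 2b is dispensable as the trigger, though it may still help the virus accumulate. If intact virus acts differently only there, I will report a latent 2b activity. The paragraph has to wait.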